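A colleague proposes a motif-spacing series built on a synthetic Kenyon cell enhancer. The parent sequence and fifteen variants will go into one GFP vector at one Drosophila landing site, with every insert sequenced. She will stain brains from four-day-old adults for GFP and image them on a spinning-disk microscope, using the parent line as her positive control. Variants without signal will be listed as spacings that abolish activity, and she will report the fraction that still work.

The parent line shows that GFP detection works, but it cannot vouch for the cells in another stock. With these enhancers, dark lines can also lack the Kenyon cell marker Dachshund, even with verified inserts at a shared site. One suspicion is that the cells have disappeared or changed identity. It could also be that the enhancer really is off and the marker is faint or badly stained. She needs to see the cells before blaming the spacing.

I would have her stain each dark variant, the parent line and the landing-site stock in a single batch for GFP, Dachshund, nuclei and Fas2, keeping the labels distinguishable. One workable recipe for the first two starts with at least ten brains per line. Fix for 20 minutes in 4% formaldehyde and block for 3 hours in PBS containing 0.3% Triton X and 5% normal goat serum. Leave them overnight at 4 °C in rabbit anti-GFP at 1:1,000 and mouse anti-Dachshund dac1-1 at 1:250. Follow with spectrally separate secondaries at 1:500 for 2 hours at room temperature.

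Her stacks should pass right through the Kenyon cell clusters, so that she can compare the nuclei and mushroom bodies with the controls. She should also look for Dachshund in other neurons of each brain, and restain if it is absent there.

A dark variant with normal cells and marker can be listed as having no detectable activity at four days. Where the Kenyon region alone lacks both signals, she should report exactly that, make no claim of cell loss and mark the variant inconclusive. My first try would be an outcross or a second transformant, though I wouldn't bank on it settling things. Her conservative working fraction is active variants divided by all fifteen.

I would approve the plan with the co-stain added and inconclusive variants withheld from any spacing rule.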